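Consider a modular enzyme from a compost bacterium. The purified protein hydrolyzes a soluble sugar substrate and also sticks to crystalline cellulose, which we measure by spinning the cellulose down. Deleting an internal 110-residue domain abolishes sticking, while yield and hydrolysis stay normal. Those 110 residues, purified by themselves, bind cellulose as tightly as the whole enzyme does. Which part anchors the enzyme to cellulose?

The usual reasoning credits whatever was deleted, and its weakness is that a large deletion can also disable something nearby. The real binding element might still be present in the mutant, unable to work in its new surroundings. Good yield and normal hydrolysis would not tell us. That concern arises when loss of function is our only evidence for location, and then we need small deletions across the region and its flanks, along with tests of fragments.

But look at what these 110 residues do by themselves. They bind as tightly as the complete enzyme. There is no neighboring segment in that tube to do the work, and no partner protein either. The domain is sufficient for binding, and the deletion shows that the enzyme needs it.

So we take the straightforward reading and call this the cellulose-binding domain. Plot bound against free protein for all three preparations, with the usual cellulose-free control for protein that pellets unaided, and report the assignment. This question calls for no further constructs.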